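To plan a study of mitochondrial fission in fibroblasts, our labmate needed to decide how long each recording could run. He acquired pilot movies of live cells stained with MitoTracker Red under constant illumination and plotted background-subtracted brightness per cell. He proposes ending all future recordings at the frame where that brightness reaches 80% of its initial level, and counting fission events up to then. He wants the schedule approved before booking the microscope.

The proposed cutoff may be much too late. As light harms mitochondria, MitoTracker Red can pass into the endoplasmic reticulum and remain fluorescent, propping up the cell's brightness. He could be counting fission in poorly labelled, damaged organelles while his plot still looks acceptable.

He should derive the limit again from the pilot movies. For each frame, he should recompute an Otsu threshold on a gently smoothed duplicate, making sure the mask captures faint mitochondria without reticulum. On the original images, he then takes the masked mean M, subtracts background B, and expresses M − B as a fraction of its initial value. The point where this falls to 0.8 is his signal limit. Overlaying his existing plot will show how far the two disagree.

Two further checks could shorten the window. With O as the cytoplasmic mean outside a slightly expanded mask, growth in (O − B)/(M − B) warns of relocating dye. A 25% increase in mitochondrial width indicates photodamage, which can itself disturb fission. He should finish recording before these problems develop, and confirm that slightly different thresholds give a similar duration.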